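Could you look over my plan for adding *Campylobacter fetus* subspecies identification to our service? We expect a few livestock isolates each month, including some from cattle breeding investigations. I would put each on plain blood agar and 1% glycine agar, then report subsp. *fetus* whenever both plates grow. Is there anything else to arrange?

Arrange genetic confirmation for every bovine reproductive isolate, using ISCfe1 to indicate *venerealis*. That subspecies, including biovar intermedius, can grow on your 1% plate, although the evidence is slim and nobody knows how often.

Wherever you must depend on biochemistry, first test genotyped strains of both subspecies, especially intermedius, on your agar at 0, 1.0, 1.1, 1.2 and 1.5% glycine. Start by requiring growth above 1.1% for *fetus*. That rule is unproven, so follow the gap between your controls, or report "undetermined" if they overlap. Issue all plate calls as presumptive.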